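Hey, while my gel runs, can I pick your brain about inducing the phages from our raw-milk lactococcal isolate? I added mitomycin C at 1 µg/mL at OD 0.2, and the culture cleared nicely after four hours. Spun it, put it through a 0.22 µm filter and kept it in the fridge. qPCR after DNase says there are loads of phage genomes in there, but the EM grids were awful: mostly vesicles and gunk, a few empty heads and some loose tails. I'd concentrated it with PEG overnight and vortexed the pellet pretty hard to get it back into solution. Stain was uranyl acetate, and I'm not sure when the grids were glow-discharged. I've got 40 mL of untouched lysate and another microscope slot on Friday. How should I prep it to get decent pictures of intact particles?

I'd skip the PEG, pellet the phage gently and use freshly glow-discharged grids. PEG concentrates vesicles and debris too, and hard vortexing can snap tails and empty heads. Your DNase-resistant genomes suggest there are filled heads in the lysate, though vesicles can also protect DNA.

On Wednesday or Thursday, take 15 to 20 mL and keep the rest in the fridge. Spin at about 25,000 g for 60 to 90 minutes at 4 °C, marking where the pellet should be because it may be invisible. Wash once or twice in 1 mL of 0.1 M ammonium acetate, pH 7, spinning the same way. Cover the final pellet with 50 to 100 µL of SM buffer without gelatin, leave it overnight in the fridge and mix by gentle flicking. If you can't spin that hard, use a 100 kDa centrifugal filter at low speed and exchange into the same buffer without letting it run dry.

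Glow-discharge carbon-coated grids within about half an hour of use. Apply 3 to 5 µL for a minute, blot, touch to two drops of water and stain with freshly filtered 2% uranyl acetate for 30 seconds. The rinses matter because phosphate from the medium precipitates the stain. Make neat and 1:10 grids, plus one with 2% neutral phosphotungstate if you have it.

Also make a grid from untouched lysate, with five minutes of adsorption, and look at it first. Intact particles there but not in the concentrate point to handling damage. Separate heads and tails in both suggest a defective prophage or decay in storage, so run a fresh induction on Thursday for comparison if you can.

If vesicles still swamp everything, purify the reserved lysate on a caesium chloride step gradient (1.3, 1.5 and 1.7 g/mL, about 100,000 g for three hours), or iodixanol if the particles seem fragile. Find the phage fraction with your qPCR and dialyse it before staining.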